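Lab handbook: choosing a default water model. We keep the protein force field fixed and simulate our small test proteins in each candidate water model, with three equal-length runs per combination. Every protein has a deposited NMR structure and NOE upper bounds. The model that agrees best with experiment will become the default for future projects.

Most people first score each run of one protein and apply a t-test. That inflates violations when runs explore different conformations, and it ignores how much proteins differ.

1. Combine replicates before scoring, because NOEs reflect an ensemble. For each restraint, calculate R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. Use p = 3 for windows up to about the tumbling time and 6 for much longer ones.
2. Average max(0, R − bound) over all restraints, so that list length does not set the score.
3. Examine the worst violations, because one misassigned residue can decide the result. Apply justified corrections to every model and report both versions.
4. Cover dozens of proteins and also score J-couplings, hydrogen bonds and compactness, because improving one property can worsen another.
5. Fit a mixed-effects model per metric, with water model fixed and protein random, so that uncertainty reflects the choice of proteins. Nest replicates within protein for per-run metrics.
6. Drop each protein and replicate in turn, because one unfolding system can create a winner.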